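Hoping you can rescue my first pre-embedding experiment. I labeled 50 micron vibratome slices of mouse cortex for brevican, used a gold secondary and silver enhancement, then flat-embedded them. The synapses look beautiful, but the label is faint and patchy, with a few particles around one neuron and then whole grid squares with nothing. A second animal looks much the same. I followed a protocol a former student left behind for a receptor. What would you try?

My best bet is poor antibody access. Brevican sits in dense extracellular matrix, and pre-embedding label often reaches only a few microns into a well-fixed slice. Some patchiness is real, though, since perineuronal nets surround a minority of neurons, mostly parvalbumin cells.

1. Recut your existing blocks, collecting the very first tissue sections, or cut across the slice's thickness. Label confined to the surfaces confirms a penetration problem and may already give you usable pictures.
2. Run fluorescence on spare slices with the same primary, plus WFA to locate nets. Good WFA with weak brevican points to fixation or the primary. Titrate the antibody, incubate for 48 to 72 hours at 4°C, and try 4% formaldehyde with no more than 0.05 to 0.1% glutaraldehyde.
3. In that test, pretreat some slices with chondroitinase ABC, around 0.1 to 0.2 U/ml for two hours at 37°C, which can unmask the core protein. It removes WFA staining, so keep undigested neighbors.
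4. If fluorescence is strong but even surface gold is weak, use 1.4 nm gold Fab' overnight and fresh enhancer after thorough water washes. Limit osmium to 0.5% for 15 to 20 minutes, since it can strip silver. Failing that, try an unconjugated secondary as a bridge, then gold against its host species, since plain IgG may reach primaries that gold can't. It may not help in thick slices, so compare with unbridged and no-primary controls.

Next time, find labeled nets in the flat embeds by light microscopy and trim to those. If gold stays sparse, peroxidase with DAB is more sensitive, though it localizes less precisely.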